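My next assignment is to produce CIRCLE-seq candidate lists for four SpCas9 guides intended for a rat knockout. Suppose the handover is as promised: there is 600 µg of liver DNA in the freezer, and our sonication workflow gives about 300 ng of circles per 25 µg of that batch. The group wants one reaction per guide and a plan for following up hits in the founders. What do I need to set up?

I'll start with the DNA. Fragmentation becomes worth changing when a sample is scarce or circle yield is low, and then I'd turn to an enzymatic kit before asking for tissue. Here, 25 µg already gives more than the 250 ng of circles a reaction takes. Four guides will use 100 µg and leave 500 µg in the freezer. Sonication stays.

I'll shear four 25 µg portions to an average of 300 bp, repair the ends, add A-tails and ligate the uracil-containing stem-loop adapter. I'll digest with lambda exonuclease and exonuclease I to remove molecules that lack an adapter on either end. USER and T4 polynucleotide kinase will then open the adapters and prepare the ends for joining.

The DNA goes into the T4 DNA ligase reaction at 5 ng/µL to circularize, and Plasmid-Safe DNase removes anything still linear. That should leave me about 1.2 µg of circles against a need of 1 µg.

Each guide gets its own 100 µL cleavage reaction, containing 250 ng of circles, 1× NEB buffer 3, 90 nM SpCas9 and 90 nM guide. I'll A-tail the cut products, attach the hairpin adapter, treat with USER and amplify. At about 2 million 150 bp paired-end reads per library, I need to book roughly 8 million. Each guide's intended site should sit high in its ranking.

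For the follow-up, I'll design amplicons across the candidate sites and sequence founders alongside wild-type rats, with more than 2,000 reads at each site. Background indels can reach about 0.2% in either, so I'll read each founder against the controls before calling a mutation.

I'll reserve the sonicator and thaw 100 µg.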